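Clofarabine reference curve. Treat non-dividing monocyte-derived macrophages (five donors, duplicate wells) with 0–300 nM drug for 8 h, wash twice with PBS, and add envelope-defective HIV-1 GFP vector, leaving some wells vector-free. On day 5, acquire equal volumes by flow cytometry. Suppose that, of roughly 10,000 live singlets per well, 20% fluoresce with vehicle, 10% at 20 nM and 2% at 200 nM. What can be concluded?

Relative to vehicle, the fluorescent fraction falls by 50% at 20 nM and by 90% at 200 nM. These correspond to roughly 2,000, 1,000 and 200 positive cells per well, enough to count reliably. The two points fit an ordinary inhibition curve with a slope near one, and allowing for multiple infections per cell barely changes them.

The main alternative is toxicity, since clofarabine is a cytotoxic nucleoside analogue. Its toxicity is greatest in cells replicating their DNA, however, and these macrophages are not dividing. The readout is also a fraction of live cells, so indiscriminate killing would not itself lower it. Most usefully, equal acquired volumes yield roughly 10,000 live singlets throughout, which argues against substantial loss. Selective death of transduced cells is harder to exclude from counts alone, but it would have to remove nine tenths of them while sparing their neighbours, and would reduce the total by about 18% at 200 nM. Nothing given suggests this, and it is unlikely after a brief exposure that ends before vector addition.

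Washing before infection might seem to remove the inhibitor, but clofarabine is retained inside cells as phosphorylated metabolites. These can lower deoxynucleotide supply and interfere with reverse transcription, so activity after washing is expected. The vector-free wells set the gate against macrophage autofluorescence, and the envelope defect prevents spread from complicating the comparison.

The data support dose-dependent inhibition of single-round HIV-1 vector infection in these macrophages, with an IC50 of about 20 nM and about 90% inhibition at 200 nM, without evident loss of viable cells. This is a sound reference curve for an 8-hour pretreatment followed by washout. It does not by itself identify the inhibited step or establish safety in dividing cells.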